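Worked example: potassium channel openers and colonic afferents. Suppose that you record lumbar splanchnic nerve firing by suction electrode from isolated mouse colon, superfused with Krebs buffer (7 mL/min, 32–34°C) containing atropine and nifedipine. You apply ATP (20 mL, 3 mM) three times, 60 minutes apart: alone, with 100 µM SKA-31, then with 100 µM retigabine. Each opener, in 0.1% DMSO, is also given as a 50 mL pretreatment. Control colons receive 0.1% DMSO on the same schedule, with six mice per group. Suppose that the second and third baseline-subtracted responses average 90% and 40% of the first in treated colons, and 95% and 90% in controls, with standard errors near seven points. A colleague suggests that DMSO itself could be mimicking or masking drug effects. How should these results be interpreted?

Following the signal from the reservoir, ATP enters the bath for about three minutes. Some washes past, and some is broken down to ADP, AMP and adenosine, so the endings see less than 3 mM ATP along with its metabolites. Receptors then desensitize, and some fibres may be lost from the recording over time. These losses apply to both groups, and controls holding at 95% and 90% show that the net drift is far too small to explain a fall to 40%.

DMSO travels the same route and could in principle alter membrane excitability. However, controls receive the same 0.1% on the same schedule. To mimic retigabine it would have to remove more than half the response, whereas solvent and time together remove about a tenth. Masking is also unlikely, because any solvent enhancement would occur in controls too, and plenty of response remains available to inhibit.

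What might be left behind is SKA-31, which is lipophilic and could linger in tissue until retigabine arrives. Several hundred millilitres of buffer pass between challenges, and SKA-31 did little at full concentration, so a residue would need a strong, unexpected synergy to matter.

At the final number, SKA-31 differs from vehicle by 5 points and retigabine by 50, each with a standard error of about 10 and a rough 95% margin of 22 points. Retigabine therefore reduces ATP-evoked firing by about 55% relative to its matched control, consistent with Kv7 opening dampening afferent excitability. SKA-31 has no detectable effect, although modest inhibition remains possible. You can tell your colleague that the vehicle group already accounts for DMSO.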